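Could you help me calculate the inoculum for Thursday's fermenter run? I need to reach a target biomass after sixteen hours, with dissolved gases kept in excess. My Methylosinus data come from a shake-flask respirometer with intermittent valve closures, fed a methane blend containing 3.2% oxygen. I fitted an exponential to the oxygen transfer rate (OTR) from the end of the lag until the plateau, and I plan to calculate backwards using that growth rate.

Refit first, or you will probably over-inoculate. At 3.2% oxygen, expect OTR to round into its plateau over hours, so your window includes restricted growth. Headspace oxygen falls during closures and as respiration rises, likely contributing by shrinking the driving force for transfer.

Plot ln(OTR) against time and take the slope, μ, from the straight section alone. Then use starting biomass = target biomass × exp(−μ × 16 h), allowing for any lag. Evidence across strains is limited, so check that a smaller fill gives the same early slope and bends later.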